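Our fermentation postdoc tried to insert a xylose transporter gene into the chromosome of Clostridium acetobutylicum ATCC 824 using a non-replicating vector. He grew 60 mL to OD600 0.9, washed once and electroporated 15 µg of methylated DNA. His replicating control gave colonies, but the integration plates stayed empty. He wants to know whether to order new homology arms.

He should try younger cells first. Dense cultures can pass a replicating control yet transform too poorly to reveal rare integration. Have him grow 320 mL, harvest at OD600 0.2–0.25, wash twice in ice-cold anaerobic sucrose-phosphate buffer and resuspend in 1.6 mL. Adding DMSO to 10% reportedly allows freezing. Efficiency may rise around a thousandfold, though even then he should expect only 10–20 integrants. Not every laboratory sees this benefit, so he should compare both preparations with his control plasmid, keeping final cell concentration and recovery time equal.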